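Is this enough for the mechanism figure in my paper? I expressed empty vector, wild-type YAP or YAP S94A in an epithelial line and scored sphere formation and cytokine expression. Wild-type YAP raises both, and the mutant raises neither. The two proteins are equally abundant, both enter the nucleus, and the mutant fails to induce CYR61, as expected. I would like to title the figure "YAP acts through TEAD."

**Best answer:** Knock down all expressed TEADs in cells carrying wild-type YAP before choosing that title. S94A also weakens association with serum response factor, and in mammary cells it can erase responses that TEAD loss enhances. None of your controls detects this.

Run vector and YAP with control and TEAD shRNA, and verify that CYR61 and ANKRD1 drop. For each readout, divide YAP minus vector under knockdown by YAP minus vector under control. Near zero in healthy cells supports your title, while around one or higher argues against it. For now, claim only that the mutated region is required.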